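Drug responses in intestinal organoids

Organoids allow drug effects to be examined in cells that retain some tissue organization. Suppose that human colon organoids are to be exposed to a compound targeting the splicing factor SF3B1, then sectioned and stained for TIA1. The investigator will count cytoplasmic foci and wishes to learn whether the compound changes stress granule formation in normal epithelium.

Use four groups: vehicle and compound, each with and without arsenite, adjusted so that arsenite alone gives granules in most cells. Unstressed samples cannot reveal suppression. Prolonged pladienolide B nearly eliminates arsenite granules in U2OS cells, possibly through depletion of cytoplasmic mRNA, but whether organoids respond similarly needs checking.

TIA1 alone can also mislead, since madrasin induces noncanonical TIA1 puncta in cancer lines. Assess any compound-induced foci by eIF3b, eIF4B and RPS6 staining and separate cycloheximide and ISRIB tests, beside canonical controls. Report suppression when arsenite granules are consistently fewer or smaller.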